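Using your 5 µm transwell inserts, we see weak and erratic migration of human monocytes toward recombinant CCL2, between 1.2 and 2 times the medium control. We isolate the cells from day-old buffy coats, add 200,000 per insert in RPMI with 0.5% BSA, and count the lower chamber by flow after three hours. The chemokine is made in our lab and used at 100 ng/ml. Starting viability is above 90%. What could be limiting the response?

The likeliest limit is the day-old cells, since monocytes can lose CCR2 responsiveness while remaining viable. Your CCL2 is the next suspect. To separate them, compare fresh and day-old monocytes against homemade and commercial CCL2 at 1, 10, 30 and 100 ng/ml, with 10 nM fMLP as a positive control.

1. If only fresh cells respond well, use same-day blood. Negative selection and a 30 to 60 minute rest in polypropylene help, but avoid overnight culture, which lowers CCR2.
2. If only commercial CCL2 works, check your protein by intact mass. An extra methionine, tag remnant or clipped N-terminus can sharply reduce activity, as can misfolding. Use a construct that cleaves to leave the native terminus.
3. If lower doses work better, you're beyond the peak of the bell-shaped response, often around 10 to 30 ng/ml.
4. If fMLP also looks weak, migrated cells may be stuck under the membrane or to the well. Detach them with cold 5 mM EDTA and use counting beads. If medium-only migration is high, shorten the assay to 90 minutes and wash out platelets.

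Run triplicates and check for trapped bubbles. For 24-well inserts, use 100 µl above and 600 µl below. If you're tied to buffy coats, request same-day release and process them on arrival.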